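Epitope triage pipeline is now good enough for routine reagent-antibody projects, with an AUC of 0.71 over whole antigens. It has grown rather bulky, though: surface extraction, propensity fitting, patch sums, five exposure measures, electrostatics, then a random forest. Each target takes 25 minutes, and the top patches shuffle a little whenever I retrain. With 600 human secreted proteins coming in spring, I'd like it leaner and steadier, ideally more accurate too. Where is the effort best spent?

Spend it first on the benchmark, then on removing features. Whole-antigen AUC rewards separating buried residues from exposed ones, so much of your 0.71 could come from exposure alone.

Rescore existing predictions on surface residues only, say above 15% relative accessibility, and record how often a top-three patch overlaps a known epitope. Use fixed folds grouped at about 30% antigen identity, and bootstrap over antigens for uncertainty. Compare the full pipeline with exposure alone and with logistic regression on accessibility, neighbour count and patch-summed propensity. My bet is that the small model comes close.

Then I'd work in this order:

- Check whether surface extraction filters the residues used for propensity fitting. If so, refit with all non-epitope residues as background, and include buried neighbours in the sums. This may raise whole-antigen AUC, because the sums draw on surface-versus-core composition that exposure terms don't fully replace. It may not improve ranking among exposed patches, so compare both tables on your surface and top-three measures too.
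- Profile a few targets and try dropping electrostatics. If it involves a Poisson-Boltzmann calculation, it probably dominates runtime, and net patch charge is a cheap substitute.
- Keep one or two exposure measures, chosen by what they add to the propensity sum. Relative accessibility and an upper half-sphere neighbour count should capture most of what the five provide.
- Use the regression, with L2 regularisation, if it matches the forest within uncertainty. If the forest clearly wins, use about 1,000 trees and a minimum leaf size of 10 to 20. Check stability across seeds, since fixing one merely hides the variation.
- Merge overlapping patches and report near ties together. Some shuffling is probably just equivalent patches swapping places.
- Seek accuracy in the labels and inputs. Pool all known epitopes for each antigen, fit propensities within training folds, and use mature proteins in their native oligomeric state. Flag glycosylation sites and favour patches that differ from the immunisation host's orthologue.

If you use AlphaFold models, handle regions below about 70 pLDDT separately, because their apparent exposure can flood the rankings. Some will still make useful peptide immunogens.

Even now, 600 targets take only 250 hours, or about 16 hours as 16 parallel jobs. I'd therefore cap the cleanup at a week or two, cache the features, and freeze one model for the whole campaign.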